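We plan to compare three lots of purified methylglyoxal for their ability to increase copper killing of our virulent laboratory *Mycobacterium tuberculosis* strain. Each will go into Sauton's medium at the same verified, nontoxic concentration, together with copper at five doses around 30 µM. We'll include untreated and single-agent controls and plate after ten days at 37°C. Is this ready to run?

Most people would worry that the partly lethal copper dose drifts between runs, but your five doses allow for that.

I did pause at several candidates sharing one addition time, since that can shortchange any that work best at another. It matters when comparing different aldehydes. Methylglyoxal sensitizes when added with copper and protects when added earlier, whereas para-hydroxybenzaldehyde sensitizes given 24 hours ahead and appears protective given simultaneously. Either timetable could hide one of them.

That bias needs candidates with different timing requirements, however, and yours are all the same molecule at the same concentration. The schedule cannot favour one lot, and it is already the one on which methylglyoxal sensitizes. Run it as written: dilute each lot freshly, add all three with the copper, and compare their day-ten counts against your controls.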